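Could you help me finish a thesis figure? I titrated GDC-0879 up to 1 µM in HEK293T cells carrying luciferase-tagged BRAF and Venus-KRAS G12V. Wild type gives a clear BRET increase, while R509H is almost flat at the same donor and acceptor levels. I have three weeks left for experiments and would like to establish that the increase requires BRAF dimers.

Spend the first week finding out how well GDC-0879 binds your mutant. R509H can reduce type I inhibitor affinity severalfold, so your flat trace could be the foot of a curve that has moved right.

Obtain both purified kinase domains, measure a fluorescent tracer's Kd on each, and displace it with drug. Keep protein well below the IC50, and convert with Ki = IC50/(1 + [tracer]/Kd).

In week two, extend your titration by at least the affinity shift, and run BRAF-BRAF BRET across the same doses. Compare raw amplitudes and the mutant-to-wild-type ratios of Ki and both EC50 values.

In week three, check occupancy in cells, since even an unexpectedly large BRET shift is only suggestive without it. Also test whether dimer-promoting E586K raises basal KRAS association, which would support a contribution from dimers.

Your figure supports a requirement only if binding is preserved, dimers disappear and the response stays absent. If no mutant meets the binding and dimer conditions, describe the lost response and say that the mechanism remains open.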